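Add catalase to honey, watch bacteria grow sooner, and you might declare that all the lost activity was peroxide, which catalase destroys. You could be overcounting. Catalase also weakens another ingredient, methylglyoxal, possibly by binding it, as you can check using methylglyoxal alone.

Now take a nerve cell. Drugs against T-type calcium channels cut calcium entry, but they also flatten the electrical spike that recruits other channels. So those T-type channels probably get too much credit. In both examples, one reagent has moved two things.

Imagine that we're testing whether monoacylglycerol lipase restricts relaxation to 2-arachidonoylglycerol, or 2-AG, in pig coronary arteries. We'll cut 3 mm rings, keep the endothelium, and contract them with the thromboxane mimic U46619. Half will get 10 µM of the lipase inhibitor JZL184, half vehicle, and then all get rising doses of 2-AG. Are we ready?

Again we're subtracting, and again any second effect lands in the target's column. Our inhibitor stands where catalase stood, and the underlying contraction is the thing we've assumed untouched. In rat mesenteric arteries contracted with phenylephrine, JZL184 reportedly erodes that contraction above 300 nM. Nobody knows why, and the data are scanty. Pig vessels might tolerate more, but if they don't, we'll overrate the lipase.

So first give contracted rings the inhibitor alone, beside vehicle controls, for a complete curve's worth of time. Whatever concentration relaxes them is too high to use. Start with 300 nM, allowing 40 minutes for covalent inhibition to build, because that's enough to boost 2-AG relaxation in the rat. If tone slips, come down. If 2-AG isn't boosted, incubate longer before you add more drug.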